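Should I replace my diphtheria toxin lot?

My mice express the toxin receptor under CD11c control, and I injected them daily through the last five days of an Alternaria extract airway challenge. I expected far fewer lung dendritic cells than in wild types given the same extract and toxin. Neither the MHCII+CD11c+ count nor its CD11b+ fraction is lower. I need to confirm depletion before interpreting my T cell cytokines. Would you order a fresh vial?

Split those gates first. Count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory dendritic cells separately, excluding macrophages by combined markers rather than CD64 alone. For each, calculate depletion as 1 − (mean transgenic count / mean control count).

During repeated dosing in inflamed lung, the inflammatory population can climb above control levels and completely hide conventional cell losses. Evidence comes from a single model, so look for that rise in your samples. If both conventional subsets dropped, your toxin worked despite the flat totals. Suspect the vial if cDC1s, plasmacytoid dendritic cells and alveolar macrophages persist.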